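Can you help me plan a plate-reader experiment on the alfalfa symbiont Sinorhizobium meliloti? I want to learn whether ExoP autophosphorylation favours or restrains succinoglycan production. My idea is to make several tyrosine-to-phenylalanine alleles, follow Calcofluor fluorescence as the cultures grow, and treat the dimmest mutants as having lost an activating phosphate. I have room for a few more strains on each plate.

A phenylalanine mutant reports the effect of replacing a residue, which need not match the effect of removing its phosphate. For VpsO, in one or more Vibrio cholerae strains, certain tail replacements decrease polysaccharide even though a catalytically dead kinase increases it. Substitutions at phosphorylated sites outside the tail can decrease it too. The reversal is not established for ExoP, so use your spare wells to look for it.

Add a Walker A lysine-to-alanine ExoP with every tyrosine retained. If you can identify the partner phosphatase, add its deletion alone and combined with the dead kinase. Blot for ExoP and phosphotyrosine, checking that the combination loses phosphorylation.

Grow at least three independent cultures per strain, and back up fluorescence with a direct assay of isolated succinoglycan. An allele earns provisional use as an unphosphorylated mimic if it shifts output the same way as the dead kinase and reduced ExoP cannot explain the shift. Otherwise, set it aside.

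Make the dead kinase first, and draw the direction from the strains with intact tyrosines.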